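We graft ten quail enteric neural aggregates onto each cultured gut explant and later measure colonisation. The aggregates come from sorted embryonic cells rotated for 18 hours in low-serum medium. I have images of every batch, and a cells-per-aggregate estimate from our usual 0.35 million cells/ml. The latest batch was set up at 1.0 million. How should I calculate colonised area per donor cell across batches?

Recalculate the donor dose first. At your higher density, aggregates tend to be smaller and disproportionately numerous, so ten probably contain fewer cells than usual. Reusing the old estimate would understate colonisation per cell.

Measure at least 50 aggregates per batch, chosen as you choose grafts. Assuming equal packing, dose = 10 × old cells per aggregate × mean(new diameter³)/mean(old diameter³). Divide colonised area by that dose. Diameters just a fifth smaller would roughly halve the dose. Evidence for the size effect is limited, so let your own images set the correction, and match starting densities in future.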